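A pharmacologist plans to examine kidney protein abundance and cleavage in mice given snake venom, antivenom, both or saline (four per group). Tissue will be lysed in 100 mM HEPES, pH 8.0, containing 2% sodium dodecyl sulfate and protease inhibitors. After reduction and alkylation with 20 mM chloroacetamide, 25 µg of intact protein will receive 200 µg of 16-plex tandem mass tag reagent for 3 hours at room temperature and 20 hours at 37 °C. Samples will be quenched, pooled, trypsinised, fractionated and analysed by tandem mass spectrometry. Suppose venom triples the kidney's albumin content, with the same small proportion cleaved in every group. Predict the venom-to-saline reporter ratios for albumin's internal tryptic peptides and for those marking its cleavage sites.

Tandem mass tags react with free amines. Because labelling here comes before digestion, they attach to lysine side chains and to protein N-termini, including the new termini created by cleavage in the animal. Trypsin cannot cut at tagged lysines, so it cuts essentially only after arginine, and the N-termini it creates remain untagged.

Does that leave the internal peptides unquantifiable? Only those without lysine lack a tag. Albumin is rich in lysine, so many of its arginine-ended peptides will carry at least one tag and report its abundance normally. Peptides beginning at a cleavage site carry an N-terminal tag whether or not they contain lysine.

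Each channel receives the same protein mass, and albumin is a small enough share of kidney protein that tripling it gives close to three times as much in the venom channels. Internal peptides follow that total. Cleavage-site peptides follow the total multiplied by the fraction cleaved, and since the fraction is unchanged, they triple as well. Co-isolated peptides may compress the measured ratios somewhat, although fractionation limits this.

The venom-to-saline ratio should therefore be about 3 for both the lysine-containing internal peptides and the cleavage-site peptides, while lysine-free internal peptides give no usable ratio. Dividing the cleavage-site ratio by the internal-peptide ratio gives about 1, correctly indicating more albumin with no change in the proportion cleaved.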